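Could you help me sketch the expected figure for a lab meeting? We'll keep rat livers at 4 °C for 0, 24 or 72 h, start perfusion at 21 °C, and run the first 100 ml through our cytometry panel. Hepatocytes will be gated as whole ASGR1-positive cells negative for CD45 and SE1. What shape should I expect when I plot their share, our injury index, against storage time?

People often fear mistaking leukocytes or endothelium for hepatocytes, but your two exclusion markers deal with that. Think instead about taking a snapshot at the start of a release that goes on for hours. If greater damage shifts that release later, or leaves fragments where there would have been countable objects, the snapshot can peak at intermediate damage.

So draw a hump. Your snapshot is the first 100 ml, where the share should be near zero for fresh livers, around 40% at 24 h, and something like an eighth of that at 72 h. The evidence is limited, and nobody has established whether lysis or late detachment is responsible. Your audience could easily read the downturn as recovery.

That backwards ranking comes from the sample, as the 72 h livers deliver their intact hepatocytes further into perfusion. For an index that climbs with injury, divert the first 100 ml and let about 400 ml recirculate for three hours, with the same pressure limits each time. Collect it mixed, ahead of any flush, spin at 200 g and stain within an hour, and plot that share instead.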